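Quantifying 6'-OH-BDE 100 when it gives two peaks

In reversed-phase LC-MS/MS analysis of sediment, native and ¹³C-labeled 6'-OH-BDE 100 each give a second, slightly earlier peak, an unidentified hydroxylated pentabromodiphenyl ether. Accelerated solvent extraction (ASE) enhances this peak, an observation that rests on bench experience rather than a matched comparison. The usual practice of integrating only the expected peak and dismissing its neighbor as interference leaves out signal associated with both the analyte and its label.

Add the label before extraction, and monitor quantification and confirmation transitions. Because matrix can shift retention times and ¹³C analogues essentially coelute with native compounds, use each injection's labeled channel to locate the parent and the earlier peak. Sum the two areas in each channel, then divide the native sum by the labeled sum to obtain the isotope dilution ratio. Treat calibration standards the same way. This is a workable method, though not proven better than parent-only integration, and it assumes that the two compounds give similar detector responses.

An unrelated environmental isomer can share the earlier peak's transitions and retention time, so flag detections based on the earlier peak alone as tentative.

Measure and report recovery too, since a matching label does not guarantee accuracy. Even with summing, expect relative recovery of about half in ASE-extracted sediment. Water prepared by solid phase extraction does not show this shortfall, whose cause is unknown.

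One possible explanation for the earlier peak is that the parent rearranges to an isomer. Alternatively, the standards may already contain an isomer that looks enriched when the parent is preferentially lost or ion-suppressed, in which case summing could bias results.

If your workflow differs or summing performs poorly, spike blank sediment with known amounts of native compound and label before extraction, and calculate relative recovery from both summed and parent-only areas, each with matching calibration. Use the method that comes closer to 100%, a choice that holds whichever explanation is right.

This behavior is known for one congener in one laboratory's workflow, using a Hypersil Gold column and negative electrospray. Other sediment extractions, standard lots and GC methods are untested, so look for the second peak without assuming it is present or absent. Keep ordinary isotope dilution for other congeners; it works well for 6-OH-BDE 47.

For 6'-OH-BDE 100 in sediment by ASE and LC-MS/MS, default to locating both peaks from the label and summing them in each channel before calculating the ratio.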